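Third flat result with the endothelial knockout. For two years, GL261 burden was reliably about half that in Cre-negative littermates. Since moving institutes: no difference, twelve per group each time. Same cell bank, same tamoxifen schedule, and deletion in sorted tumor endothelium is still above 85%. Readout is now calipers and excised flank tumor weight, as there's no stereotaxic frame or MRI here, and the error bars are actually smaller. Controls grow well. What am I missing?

The likeliest explanation is the move from brain to flank, assuming the frame and MRI mean your earlier tumors were intracranial. Brain endothelium is highly specialized, and GL261 co-opts those vessels. A gene involved in barrier function, the perivascular niche or immune entry could matter there and be dispensable under the skin, however good the deletion.

1. Stop the flank repeats and restore the original site. Borrow a frame or use a collaborator's, with protocol approval. Guide screws or freehand injection with a depth stop also work after training and dye checks in cadavers.
2. Match your old dose and coordinates. Typical settings are 50,000 to 100,000 cells in 2 µL, about 2 mm lateral to bregma and 3 mm deep, injected slowly with a pause before withdrawal.
3. Replace MRI with blinded tumor volumes from serial sections at your old imaging time point. Avoid switching to luciferase cells, which can be more immunogenic.
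4. Run both genotypes at both sites from one cell preparation if numbers allow. A difference confined to brain would be a useful finding in itself.

Meanwhile, compare the gene's expression in control endothelium from archived brain tumors and your flank tumors. Only if the intracranial effect has also vanished would I pursue the new facility's microbiota and diet, or background changes during rederivation.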